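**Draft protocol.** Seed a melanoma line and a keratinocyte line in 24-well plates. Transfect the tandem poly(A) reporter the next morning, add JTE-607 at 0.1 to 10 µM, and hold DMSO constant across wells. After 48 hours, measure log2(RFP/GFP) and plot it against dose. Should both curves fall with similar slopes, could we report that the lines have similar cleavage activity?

**Comments.** This treats a clean response in each sample as proof that responses can be compared across samples. An artificial substrate may manage the former while narrowing the differences that the latter depends on. Here, falling curves would establish inhibition in each line, but the plasmid could make their slopes too alike, and unequal activities would be reported as equal.

Transient poly(A) reporters can understate how lines differ, both at baseline and under inhibitor, and integration can widen the gap. The supporting data are sparse and the cause isn't known. I suggest these changes:

1. Clone the reporter, and a control without the proximal site, into inducible piggyBac vectors.
2. Co-transfect with transposase, making three separate pools per construct and line.
3. Select for about two weeks, until free plasmid has cleared.
4. Induce together, apply your doses, and read at 48 hours, subtracting each line's control.
5. Compare slopes across pools. The more active line should fall more steeply.
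6. Check any baseline difference against endogenous proximal-to-distal ratios.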